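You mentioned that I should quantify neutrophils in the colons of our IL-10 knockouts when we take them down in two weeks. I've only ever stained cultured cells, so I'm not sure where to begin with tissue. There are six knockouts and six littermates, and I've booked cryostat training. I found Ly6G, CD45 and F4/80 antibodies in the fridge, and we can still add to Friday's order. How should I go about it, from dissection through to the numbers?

Use neutrophil elastase and EpCAM immunofluorescence on frozen Swiss rolls, since distal colonocytes also express Ly6G, and CD45 and F4/80 won't identify neutrophils. Order rabbit anti-neutrophil elastase, rat anti-EpCAM, OCT, moulds, charged slides, goat serum, cross-adsorbed goat anti-rabbit Alexa Fluor 555 and mouse-adsorbed goat anti-rat Alexa Fluor 647.

Flush each colon, open lengthwise and roll from the distal end. Fix in cold 4% paraformaldehyde for four hours, leave in 30% sucrose overnight, freeze in OCT and cut at 8 µm. Block in 5% serum with 0.1% Triton, then apply primaries (start at 1:200) overnight at 4°C and secondaries (1:500) with DAPI for an hour.

Count elastase-positive, EpCAM-negative cells blind in ten evenly spaced 20x fields on each of three sections, reporting cells per mm of muscularis mucosae, one value per mouse. Practise on a spare mouse next week, including spleen as a positive control and a no-primary section. Healthy distal colon should count near zero.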